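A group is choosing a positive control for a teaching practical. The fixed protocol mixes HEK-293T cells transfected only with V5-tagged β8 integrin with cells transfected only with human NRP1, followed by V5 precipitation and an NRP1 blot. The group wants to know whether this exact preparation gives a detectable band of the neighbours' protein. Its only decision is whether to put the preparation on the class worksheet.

Start from what produces the band. NRP1 must associate with the integrin, remain attached during washing and reach the blot in a detectable amount. The result thus describes the particular cells that were mixed.

Trouble arises when a blank is stretched into a claim that the proteins bind only within one cell. Unquantified blots of this overexpressed pair do show the neighbour's NRP1 once the integrin cells also express rat Nrp1, so that broader claim would need another co-culture.

Here, however, the question concerns one fixed preparation. Adding Nrp1 to the integrin cells would measure a preparation the class will never use. The ordinary mix measures exactly what is wanted.

Transfect separately, mix after 24 hours, co-culture for 48 hours and precipitate V5. Confirm NRP1 in the input and integrin in the precipitate, so that a blank is interpretable. Run the usual empty-vector and combined-lysate controls. Expect no detectable band, and if that is the outcome, record it for these conditions and leave the preparation off the worksheet.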